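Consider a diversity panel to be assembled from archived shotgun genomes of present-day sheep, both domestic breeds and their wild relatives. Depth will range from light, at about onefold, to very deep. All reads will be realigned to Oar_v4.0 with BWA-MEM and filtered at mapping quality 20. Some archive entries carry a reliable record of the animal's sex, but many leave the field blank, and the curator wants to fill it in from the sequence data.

Begin by finding out where the recorded ewes and rams fall in this pipeline. The quantity to compare is Rx, the coverage of the X chromosome relative to the autosomes. Chromosome counts predict 1.0 for females and 0.5 for males, but modern sheep processed this way cluster near 0.75 and a little above 0.4, across lineages and depths. The customary human rule requires more than 0.80 for XX and less than 0.60 for XY, so it can leave an ordinary ewe without a call.

Treat recorded and unrecorded animals identically.

1. Remove duplicates, apply the quality filter, and count the mapped reads on each chromosome.
2. Divide each count by that chromosome's length.
3. Divide the X value by the mean of the 26 autosomal values to obtain Rx.
4. Divide the X value by each autosomal value separately. The standard deviation of these ratios, divided by √26, is the standard error (SE).
5. Plot Rx with the recorded animals marked. Look for two separate groups, the upper at about twice the lower, with every control in its proper group.
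6. If both groups lie well below theory, place two cutoffs in the gap. K-means with k = 2 can locate the groups, but use it only when both are visible, since it will also divide a set consisting entirely of ewes.

For groups near 0.75 and 0.4, a sensible opening choice is XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50. Everything else remains undetermined. A different assembly, aligner or filter would need a fresh check against controls, as would ancient specimens or genomes below about 0.4×.

The shortfall may reflect gaps in the assembly, or perhaps heavier filtering of reads from the repetitive X, and the calibration is the same under both accounts. The curator should start with 0.65 and 0.50, and fill in the blank fields if those cutoffs return the recorded sexes correctly.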